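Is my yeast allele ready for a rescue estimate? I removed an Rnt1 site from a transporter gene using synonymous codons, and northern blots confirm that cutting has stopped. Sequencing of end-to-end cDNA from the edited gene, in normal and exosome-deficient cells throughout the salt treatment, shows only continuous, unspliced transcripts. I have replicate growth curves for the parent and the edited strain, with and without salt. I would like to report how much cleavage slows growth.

Yes, go ahead with the usual comparison. Rescue can understate cleavage when synonymous changes create a splice acceptor that pairs with an upstream donor and routes the RNA into decay. Your transcripts remain unspliced throughout treatment, even in exosome-deficient cells where unstable products should show up, so that explanation does not fit. Fit exponential growth rates, and divide each strain's rate in salt by its rate without salt. Subtract the parent's ratio from the edited strain's ratio, and report the difference, with replicate uncertainty, as the cost of cleavage at that concentration.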